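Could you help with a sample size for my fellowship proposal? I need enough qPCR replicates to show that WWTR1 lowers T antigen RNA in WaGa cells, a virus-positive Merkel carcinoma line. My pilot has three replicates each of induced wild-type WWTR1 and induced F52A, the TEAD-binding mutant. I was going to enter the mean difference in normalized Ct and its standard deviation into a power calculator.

Extend the pilot before using that difference, because it may include a rise caused by F52A. This mutant can increase T antigen expression, whereas wild-type roughly halves it. The F52A evidence comes from one cell line, so measure its effect in your cultures.

1. Add a same-vector inducible GFP line, and harvest induced and uninduced cultures of all three lines around day 3.

2. Find each line's log2 fold change on induction. Subtract GFP's change from wild-type's to obtain W, and from F52A's to obtain M. Your present difference approximates W − M.

3. Base the calculation on W. For 80% power at a two-sided 5% level, n is roughly 8 × (s/W)², where s is the standard deviation of W across independent experiments. Use your calculator's t-based option for the final number, as this approximation runs low for small samples.

4. Report M as a separate outcome.

Because the effect is squared, the error is costly. Mistaking twofold repression for threefold would, at equal variance, give you only about 40% of the replicates you need.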